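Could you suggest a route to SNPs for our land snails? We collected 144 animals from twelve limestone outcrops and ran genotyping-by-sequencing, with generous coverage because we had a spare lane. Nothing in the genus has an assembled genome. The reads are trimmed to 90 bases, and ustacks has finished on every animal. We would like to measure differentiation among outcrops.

Merge with ustacks again, since cstacks can silently drop most shared tags, particularly at generous coverage.

1. Pool all consensus sequences, uniquely named by snail, into a FASTQ with constant high qualities.
2. Run `ustacks -m 1 -M 2 -N 4`.
3. Keep clusters containing at least half the snails.
4. Using all-against-all blastn, retain one tag per group at least 98% identical, because separate allelic references hide SNPs.
5. Align with Bowtie 2 and call with GATK.

Support comes from a few plant datasets, so run cstacks alongside and confirm you recover nearly all its shared tags.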